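This method is for locating overexpressed Rab12 in cultured cells by immunofluorescence. In transiently transfected HeLa cells, HA-tagged Rab12 looks diffuse after direct fixation, enough to pass for a cytosolic protein, but shows a Golgi pattern when the cytosol is washed out first. Moving the tag from the C-terminus to the N-terminus does not remove the haze. Results differ between labs, however, so check the pattern in your own cells.

Aldehyde fixation traps soluble protein. Dilute digitonin, applied beforehand, opens the cholesterol-rich plasma membrane and lets that protein escape while largely sparing internal membranes. The Golgi pattern probably appears because soluble Rab12 was hiding a pool already bound there, although extraction could instead let Rab12 bind the Golgi or strip it from other membranes.

For HA-tagged Rab12 in HeLa cells, extract with cold digitonin before fixing. One way to do this, a day after transfection, is as follows.

1. Wash the live cells twice in 1× buffer containing 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate.
2. Incubate them in 1× buffer with 40 µg/mL digitonin for 5 minutes on ice.
3. Wash once in 1× buffer, incubate for 5 minutes in 5× buffer, and wash again in 1× buffer.
4. Fix as usual, then stain for the tag and a Golgi marker.

In the same experiment, include directly fixed cells, extracted cells washed only in 1× buffer, untransfected cells and cells expressing soluble GFP. Check that GFP washes out and that the remaining Rab12 overlaps the Golgi marker; finding the same pattern in dim, directly fixed cells would support a pool present before extraction. If the signal is absent, elsewhere or seen only after extraction, use live imaging or endogenous staining before assigning a location in intact cells.

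With other cell types, tags or Rabs, or with endogenous or weakly expressed Rab12, add an extracted coverslip as a cheap precaution. Examine it before recloning or switching a whole study to extraction.

Direct fixation is right when it already resolves the membranes or when you need to keep the soluble pool, since extraction shows only the protein that resists washing. Otherwise, when overexpressed Rab12 looks diffuse, extract before fixing and keep a directly fixed coverslip alongside.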